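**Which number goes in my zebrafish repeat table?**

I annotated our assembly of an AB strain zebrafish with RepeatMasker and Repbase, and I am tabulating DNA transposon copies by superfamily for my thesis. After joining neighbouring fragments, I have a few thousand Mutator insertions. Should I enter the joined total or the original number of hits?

**Best answer:** Enter neither yet. Both totals inherit Repbase's labels, and its zebrafish Mutator entries have lacked recognisable Mutator transposases, though your release may differ. Translate each contributing consensus in six frames and align it to trusted Mutator catalytic domains, excluding the entries under test. Look for the three DDE residues and their surrounding conserved blocks. Count only families that pass, or that share termini and target site duplications with one that does. If none qualify, enter "none confirmed" and footnote the raw total. This does not establish absence.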